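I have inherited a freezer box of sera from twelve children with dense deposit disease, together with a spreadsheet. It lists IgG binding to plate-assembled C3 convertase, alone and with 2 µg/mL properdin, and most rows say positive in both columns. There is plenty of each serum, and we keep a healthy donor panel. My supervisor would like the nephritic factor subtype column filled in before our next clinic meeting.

What would two positives actually tell me? They show that some binding survives a properdin dose below circulating levels. An antibody could lose about half its signal, clear the cutoff, and still stabilize nothing in whole serum. I would call it independent when it was inhibited. A drop in signal cannot decide the matter either, since independent antibodies also lose binding. I need function first.

I will mix each serum equally with normal serum to replenish C3, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step. Each gets two time courses, one untreated and one with properdin blocked by Salp20 at 6.25 µg/mL of undiluted serum.

I must score when controls are back at background, around 30 and 40 minutes untreated and 50 and 60 minutes blocked. My ratio is mean sample lysis divided by mean lysis of the matching normal pool in that run. Each condition's cutoff is the donor mean ratio plus three standard deviations. I will check for outliers, because healthy people can carry inhibited activity.

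Positive in both conditions means independent, untreated only means dependent, and blocked only means inhibited. I will confirm with purified immunoglobulin in normal and properdin-depleted serum, comparing magnitudes because purified inhibited antibodies can act weakly in normal serum.

Then I can return to the plates, adding properdin during assembly at 0, 0.5, 1, 2, 4, 8 and 16 µg/mL. I will subtract each sample's C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve. Inhibited antibodies should reach half-maximal inhibition at lower concentrations, but the evidence is thin. I will compare estimates and confidence intervals with functionally typed references and let function settle intermediate cases.

Until then, the column says undetermined. At the meeting I should also explain that the inhibited subtype's clinical relevance is unknown.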